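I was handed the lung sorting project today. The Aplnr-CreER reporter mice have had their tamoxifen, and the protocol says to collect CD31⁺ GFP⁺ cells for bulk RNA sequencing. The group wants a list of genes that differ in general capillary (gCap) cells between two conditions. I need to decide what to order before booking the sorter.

What else will be green? Some artery and vein cells will, including venules that express capillary genes. Histology suggests a few percent, but it can overlook small vessels and cannot give me my sort's purity.

If an enriched population answered our question, I would keep the protocol. We want changes within gCap cells, though, and uneven carryover could imitate those. I'll order CD157 and Kit antibodies and test a CD157⁻ Kit-high gate. Rerunning sorted cells only confirms my gating, so I'll check for loss of Slc6a2, Amigo2 and Gja5 RNA.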